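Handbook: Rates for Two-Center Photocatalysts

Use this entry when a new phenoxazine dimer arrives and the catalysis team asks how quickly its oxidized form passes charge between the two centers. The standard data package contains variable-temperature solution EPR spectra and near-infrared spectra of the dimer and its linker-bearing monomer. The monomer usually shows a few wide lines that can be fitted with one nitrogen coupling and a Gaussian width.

1. Compare the near-infrared bands, because a coherently delocalized dimer cannot be analyzed as hopping.
2. Record frozen-solution ¹H ENDOR of both compounds, even if halved nitrogen couplings and unchanged widths fit the dimer. Narrowing from averaged protons can cancel exchange broadening, so that fit demonstrates neither fast exchange nor negligible protons.
3. Confirm that the ENDOR spectra match, and simulate them to obtain isotropic couplings. Unchecked DFT may overstate spin on the linker.
4. Exchange the largest proton couplings together with nitrogen, each acting only on the occupied site. Left inside a fixed width, they cannot average, and rates may come out too high.
5. Refit the monomer's residual width at every temperature with this model and negligible exchange, so that protons are not counted twice.
6. Hold those widths and fit only the rate. Quote the range that keeps the root-mean-square deviation within 5% of its minimum.
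7. Leave out of Eyring plots any temperatures where a similarly sized, fully delocalized dimer broadens, since tumbling then interferes.
8. Repeat without protons to measure the bias, because published support is slight.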